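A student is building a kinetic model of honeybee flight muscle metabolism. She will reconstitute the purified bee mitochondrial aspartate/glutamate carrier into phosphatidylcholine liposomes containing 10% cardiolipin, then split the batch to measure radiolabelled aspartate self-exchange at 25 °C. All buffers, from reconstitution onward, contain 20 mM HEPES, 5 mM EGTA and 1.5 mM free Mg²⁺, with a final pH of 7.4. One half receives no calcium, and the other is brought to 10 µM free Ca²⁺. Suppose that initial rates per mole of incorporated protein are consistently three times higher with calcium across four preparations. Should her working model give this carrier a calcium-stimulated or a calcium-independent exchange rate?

The carrier is purified, inserted into liposomes and only then divided, so both halves begin with the same lipid, internal substrate, protein orientation and active fraction. Errors in measuring incorporated protein would affect absolute turnover but largely cancel in the ratio. Carriers whose regulatory domains face inward may never encounter the added calcium, which would tend to understate stimulation.

Calcium next enters a solution containing 5 mM EGTA. Reaching 10 µM free requires nearly saturating the chelator, which releases protons and could alter transport. However, the stated pH is the final value, and free magnesium is also matched. Buffering of calcium is weak this close to saturation, so its exact concentration is less certain than the contrast between very little calcium and a micromolar supply. The question depends only on that contrast.

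The added ion could also bind cardiolipin and change the membrane. Yet 10 µM calcium is competing with 150 times as much magnesium, present in both halves since reconstitution. General charge screening is therefore already supplied, and calcium-driven fusion ordinarily requires much higher concentrations. Binding of aspartate by calcium is too weak to change the available substrate appreciably.

Labelled aspartate then crosses the membrane, and external label is removed before counting. Leaky vesicles would tend to lose signal during that separation, while initial rates are relatively insensitive to trapped volume. Self-exchange moves no net charge, so a developing membrane potential offers no explanation either. With purified protein, calcium-sensitive dehydrogenases cannot contribute, and agreement across four preparations makes a chance difference unlikely.

The working model should give the carrier a calcium-stimulated exchange rate, about threefold higher at 10 µM free Ca²⁺ than without calcium. That reading is well supported under the assay conditions.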